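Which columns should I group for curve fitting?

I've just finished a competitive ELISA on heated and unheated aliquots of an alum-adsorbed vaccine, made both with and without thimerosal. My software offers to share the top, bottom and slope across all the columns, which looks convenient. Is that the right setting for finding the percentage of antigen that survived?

Thimerosal rides with the supernatant into your coated wells and can itself lower the top and shift the slope, possibly by damaging coating antigen or antibody. Sharing parameters across everything could therefore count suppressed signal as surviving antigen.

Make one group per formulation. Fit its unheated aliquot first, preservative included, and impose that top, bottom and slope only on the corresponding heated aliquots. Check that they fit, then report 100 × unheated EC50/heated EC50, where EC50 is the midpoint concentration. Merge groups only if their unheated curves coincide.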